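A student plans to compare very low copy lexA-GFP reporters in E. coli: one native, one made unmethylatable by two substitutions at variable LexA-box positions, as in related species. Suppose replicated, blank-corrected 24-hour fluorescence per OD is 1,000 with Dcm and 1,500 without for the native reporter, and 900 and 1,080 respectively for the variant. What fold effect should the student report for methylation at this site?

Removing Dcm raises native reporter fluorescence by 1,500/1,000 = 1.5-fold. However, losing Dcm affects sites throughout the genome and could alter growth, plasmid copy number or GFP accumulation. The variant measures these background effects, rising by 1,080/900 = 1.2-fold despite having no methylation site at this position. Because the reporters share a backbone, fluorescent protein and host strains, such effects should scale both similarly and cancel in a ratio of ratios.

The main risk is that the substitutions disable the promoter or its repression by LexA, so that the variant no longer responds to the background as the native reporter does. A dead promoter would give little signal, while loss of repression should raise expression severalfold. Neither appears. Without Dcm, where both reporters are unmethylated, the variant gives 72% of the native signal. That modest change fits substitutions at variable positions tolerated in related species. A constant difference in promoter strength cancels because each reporter is compared with itself. To explain away the result, the substitutions would have to reduce a 50% indirect response to 20%, and nothing here suggests such altered regulation.

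The student should therefore report 1.5/1.2 = 1.25-fold higher expression when this site is unmethylated. Equivalently, methylation at the site lowers reporter expression by about 20% at 24 hours, after correcting for the general effect of Dcm.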